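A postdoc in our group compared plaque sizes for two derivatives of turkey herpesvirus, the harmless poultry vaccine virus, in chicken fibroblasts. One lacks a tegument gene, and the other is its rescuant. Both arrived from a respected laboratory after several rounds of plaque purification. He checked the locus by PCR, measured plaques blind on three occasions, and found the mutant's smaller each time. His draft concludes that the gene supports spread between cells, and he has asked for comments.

These donated viruses were plaque purified separately, yet only one locus has been checked. Each pick can fix whatever variants that plaque carried. With passage and possible tube mix-ups, a reputable supplier's pair can differ by a dozen or more protein-altering mutations while passing PCR. Blinding and repetition cannot remove their effects.

He should sequence both assayed stocks in full, with the parent if available. After aligning the reads to one reference, he should confirm the deletion boundaries and list substitutions, indels, large deletions, foreign sequence and unresolved repeats. Each variant needs a coding effect and a frequency, meaning supporting reads over total reads at the site. The rescuant should share essentially every near-fixed variant of the mutant outside the repair.

If the deletion alone separates them, he can credit it, allowing for effects on neighbouring genes. Otherwise, he should remake the pair from one clone, resequence and measure again. A mismatch would weaken his conclusion without disproving it. The present draft should report the size difference and state that mutations beyond the verified locus have not been excluded.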